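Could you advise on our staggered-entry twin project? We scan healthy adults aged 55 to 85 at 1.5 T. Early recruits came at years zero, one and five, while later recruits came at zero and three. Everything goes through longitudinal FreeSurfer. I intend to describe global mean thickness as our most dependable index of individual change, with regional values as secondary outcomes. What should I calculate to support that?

Hold off on that description. Under either schedule, the global mean will probably match a typical region or modestly exceed it. Combining regions suppresses error, but sacrifices a similar share of the real variation in slopes.

For each measure, obtain slope variance, S, from similarly aged people scanned four or more times across more than four years. Remove nonlinear age trends, sex and scanner effects before fitting slopes in percent per year. Obtain E by halving the variance of percentage differences between rescans days to weeks apart, preferably on comparable 1.5 T equipment.

Reliability is S/(S + E/T), with T the summed squared deviations of visit times from their mean. Your early recruits have T = 14 and your later recruits have T = 4.5. The early group's slopes will therefore be more reliable, but the ordering of measures depends only on S/E.

Finally, swap in other cohorts for both components. Regional orderings agree poorly across datasets, so report the range of positions the global mean takes.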